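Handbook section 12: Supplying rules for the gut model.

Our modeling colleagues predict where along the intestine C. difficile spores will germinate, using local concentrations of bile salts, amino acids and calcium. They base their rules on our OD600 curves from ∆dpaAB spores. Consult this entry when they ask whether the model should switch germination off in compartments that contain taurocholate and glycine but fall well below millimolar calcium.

Base that rule on untreated buffer with no added calcium.

1. Compare those curves with calcium-supplemented ones. Germination in both argues against a millimolar cutoff.
2. Keep chelated wells out of that fit, because they also lose the low-micromolar calcium apparently needed as a cofactor.
3. Assess that need separately. Find the lowest blocking EGTA dose within 0–50 µM, then test equimolar CaCl2 with and without it. Rescue without stimulation by calcium alone supports a trace requirement.
4. Mark that requirement provisional, because EGTA binds other metals.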